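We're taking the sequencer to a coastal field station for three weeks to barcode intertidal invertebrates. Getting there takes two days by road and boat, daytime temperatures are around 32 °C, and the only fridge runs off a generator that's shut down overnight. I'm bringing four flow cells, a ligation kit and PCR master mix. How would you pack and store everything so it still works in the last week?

I'd take two separate coolers, one chilled for the flow cells and one frozen for the reagents. Flow cells need 2 to 8 °C and must never freeze, while the ligation kit and most master mixes belong at minus 20 °C.

- Carry the sealed flow cells in a good cooler with refrigerated gel packs and a few ice packs, well separated by foam. Trial it for 48 hours with a temperature logger.
- Ship the kit, ligase and end prep enzymes on dry ice if the carriers allow it, in a vented box. Otherwise, use plenty of frozen packs.
- At the station, fill the fridge with water bottles and keep it shut overnight. Put the flow cells in an insulated box inside, away from the cooling plate.
- For frozen storage, a portable compressor freezer with a battery and solar panel is the best investment. Without one, keep reagents steadily cold, bring spare ligase and adapter, and make libraries early, as weeks of refrigeration may reduce activity.
- Aliquot the master mix by week, or take lyophilised PCR beads, which tolerate room temperature.

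Check pore counts before leaving and on arrival, and use the weakest cell first. Sequence somewhere shaded and ventilated, with battery backup for the generator shutdown. Keep tissue in 95% ethanol so that anything that fails can be redone at home.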